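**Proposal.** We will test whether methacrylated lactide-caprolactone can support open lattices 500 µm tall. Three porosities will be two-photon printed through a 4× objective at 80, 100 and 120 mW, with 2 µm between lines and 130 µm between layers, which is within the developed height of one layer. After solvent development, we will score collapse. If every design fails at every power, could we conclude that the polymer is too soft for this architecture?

**Review.** No, because all the conditions share one untested assumption, which is that geometric overlap makes a bond. An exposed volume is probably well crosslinked only near its centre. When such volumes meet at their extremities, the whole can come apart in processing even though the material is strong enough.

Every lattice here has the same 130 µm joints. With this resin and these optics, even solid blocks develop short, misshapen or not at all at such spacings, as the single-layer height overestimates the limit about fivefold. Universal failure is therefore expected whatever the porosity, and you could abandon a suitable polymer. The power series offers no protection, since more power makes these stacks taller without making them hold. Slower scanning would not save them either.

Please add a preliminary stage with solid blocks, 100 × 100 × 500 µm, at layer spacings of 10–100 µm in 10 µm increments. Cross these with power at several speeds, keeping the planned line spacing, substrate and development. From side views, record shape and plot measured over designed height. Adopt the widest spacing that reliably gives intact blocks with a ratio near one, likely about 30 µm, and offset the extra layers with faster scanning. Print the lattices at that spacing beside a solid control, and consider softness only if they collapse while it stands.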